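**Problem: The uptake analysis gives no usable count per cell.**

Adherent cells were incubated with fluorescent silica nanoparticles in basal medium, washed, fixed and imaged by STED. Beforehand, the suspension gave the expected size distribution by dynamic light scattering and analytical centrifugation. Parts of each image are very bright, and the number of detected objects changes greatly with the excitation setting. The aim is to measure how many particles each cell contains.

**Likely cause.** The exposure medium lacked serum. Under these conditions, silica can form micrometre-sized agglomerates on membranes and cling to the coverslip, even though the bulk liquid tests well. The deposits saturate avalanche photodiodes and contain no intensity minima for segmentation. Turning down the excitation erases single particles, so the exposure must be repeated.

**Remedy.**

1. Prepare complete medium with 10% fetal bovine serum. This is the decisive change, probably because a protein coating stabilises the particles and reduces sticking.
2. Calculate number concentration as N = C/(ρπd³/6), where C is mass concentration, ρ is about 1.8 g/cm³, and d is the electron microscopy diameter. Freshly dilute aqueous stock into the complete medium to about 9 × 10¹⁰ particles/mL. Higher doses may clump even with serum.
3. Replace the growth medium with 1 mL per well of a 12-well plate. Incubate for five hours at 37 °C under the usual CO₂, wash twice, and fix.
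4. Judge dispersion on a pilot coverslip, especially as serum proteins can mask small particles in light scattering. Look for discrete spots, on the order of a few hundred per cell. Decrease the dose if large surface clumps remain, and verify membrane integrity by lactate dehydrogenase release.
5. Record whole-cell stacks with roughly 30 nm pixels and 130 nm steps. Deconvolve, threshold by Otsu's method, and separate signals by watershed. Keep only objects completely within the filled membrane outline.
6. List object counts separately from particle estimates. For an object of width w, compare w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere. These give only rough ranges, because blur widens small objects and bleaching removes dim ones.

**Limits.** The supporting evidence is narrow, so repeat the pilot whenever the cells, particle surface or exposure time change. The counts apply to uptake with serum. If your question requires its absence, uptake may be greater, high doses of small particles may injure membranes, and you may have to settle for qualitative confocal images.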